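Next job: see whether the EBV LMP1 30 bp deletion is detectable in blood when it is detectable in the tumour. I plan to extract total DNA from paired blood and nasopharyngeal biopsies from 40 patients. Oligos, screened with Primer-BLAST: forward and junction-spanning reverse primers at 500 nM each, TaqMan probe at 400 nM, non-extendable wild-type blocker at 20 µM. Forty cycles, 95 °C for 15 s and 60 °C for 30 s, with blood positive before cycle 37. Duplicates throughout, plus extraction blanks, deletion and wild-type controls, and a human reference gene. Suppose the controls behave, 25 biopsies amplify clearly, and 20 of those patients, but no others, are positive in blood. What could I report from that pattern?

Blocker-based allele-specific PCR is commonly used for somatic mutations in human DNA, where wild-type copy number is bounded by DNA input and a mutant sequence points to the tumour. Neither property is guaranteed for EBV.

Viral copy number varies widely, so a heavily infected wild-type biopsy could challenge the blocker more than the control does. However, a junction-spanning primer and a fortyfold excess of blocker provide two layers of discrimination. Breakthrough should give late, weak signals, and is unlikely to explain 25 clear amplifications or matching positives in blood, where viral loads are much lower. A wild-type control at tumour-level copy number would confirm that margin.

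The deletion is also a naturally circulating viral variant, so blood signal could come from infected B cells carrying the same strain as the tumour. That could account for some concordance and prevents assigning the DNA a tumour origin. It does not affect whether the deletion is detectable in both places, which is the question posed.

The report can state that the deletion was detected in 25 of 40 biopsies and in the blood of 20 of those 25 patients, or 80% (95% interval roughly 59 to 93%). None of the 15 biopsy-negative patients was blood-positive, giving overall agreement of 35 in 40, or 87.5%. Blood detection therefore usually accompanies tumour detection at the cycle 37 cutoff, but a negative blood result does not exclude it. The five misses plausibly reflect low circulating copy numbers, and performance as a cancer diagnostic remains untested.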